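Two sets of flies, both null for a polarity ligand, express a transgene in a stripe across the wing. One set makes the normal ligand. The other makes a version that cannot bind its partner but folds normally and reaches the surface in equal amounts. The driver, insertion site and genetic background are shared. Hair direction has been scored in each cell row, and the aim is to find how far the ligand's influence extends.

Subtract one set's scores from the other's and report the farthest consecutively responding row, using confidence intervals across flies.

Each score combines background B, nonspecific expression effects N, and signalling S. Comparison with a plain mutant would leave S + N, which can inflate the range and calls for a partnerless control with its own baseline. Here, however, the reference flies make equal amounts of nonbinding protein in the same background, so they already measure B + N. The ordinary difference is (B + N + S) − (B + N) = S, and no further genotypes are needed.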